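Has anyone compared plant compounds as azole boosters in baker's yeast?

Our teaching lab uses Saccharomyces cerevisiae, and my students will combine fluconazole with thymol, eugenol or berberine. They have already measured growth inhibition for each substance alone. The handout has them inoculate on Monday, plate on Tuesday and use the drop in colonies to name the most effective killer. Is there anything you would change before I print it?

Have them plate through Thursday and let that sample pick the winner. Tuesday's count shows how many cells died early, but cannot show whether the rest will multiply. In Candida albicans, fluconazole with cyclosporin A can give an impressive first day and regrow by the third, although another partner with the same start keeps survivors barely detectable at most. That evidence is limited and may not carry over to baker's yeast, which your class can test.

Begin with about 10⁵ CFU/ml in replicate tubes, including untreated and single-substance controls. Plate washed cells on plain YPD at inoculation and every 24 h until 72 h, using tenfold dilutions and 100 µl of undiluted suspension. Students should rank by Monday's log₁₀ count minus Thursday's, with three logs qualifying as fungicidal. Blank undiluted plates mean fewer than about 10 CFU/ml and count as ties. Graphing all four days will reveal any rebound.

Beforehand, check whether your strain's fluconazole MIC more than doubles between 24 and 72 h. If it does not, there may be little tolerance for a booster to remove.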